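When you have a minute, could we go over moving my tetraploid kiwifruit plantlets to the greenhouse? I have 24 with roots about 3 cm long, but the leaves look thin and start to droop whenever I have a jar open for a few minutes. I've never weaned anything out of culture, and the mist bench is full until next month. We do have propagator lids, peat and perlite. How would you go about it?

Your propagator lids will do fine in place of mist, and 3 cm roots are ready. The drooping is normal, because culture leaves have little cuticle and close their stomata poorly. I'd wean six first and the rest two weeks later.

1. Loosen the jar lids for three to five days, keeping them covered.
2. Wash off all the agar in lukewarm water, since it feeds mould. Keep waiting plantlets under wet paper.
3. Pot into small pots of moist, fresh 1:1 peat and perlite, limed to about pH 6. Cover each as you go.
4. Keep the vents shut for a week at 20 to 24 °C under about 70% shade. Direct sun quickly cooks a closed propagator.
5. Open the vents gradually in week two, then prop the lids higher until they're off around week four. If plants wilt, go back a step.
6. Feed at quarter strength once growth starts, and ease off the shade over another fortnight.

Keep the mix just moist, as kiwifruit roots rot easily, and remove dead leaves promptly. Judge progress by the new leaves, since the old ones often collapse anyway.

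Before potting, put a node from each line back into culture. If the first six struggle, the rest can wait on fresh medium for the mist bench.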